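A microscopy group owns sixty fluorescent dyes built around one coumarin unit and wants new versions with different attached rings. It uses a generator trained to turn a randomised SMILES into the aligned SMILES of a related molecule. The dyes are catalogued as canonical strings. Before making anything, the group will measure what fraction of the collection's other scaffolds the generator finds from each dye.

**Why might the catalogue strings recover few scaffolds?** They often begin in a substituent. The model probably copies early tokens and changes later ones, leaving the coumarin exposed.

**What should be submitted instead?** Each string should open with the coumarin. Enumerate shuffled, non-canonical SMILES, locate the coumarin atoms in the written order, and select one that starts with them and completes them earliest.

**How can the group tell whether this helps?** The benefit is unproven for dyes, so it should run both forms at equal budgets and look for higher coumarin retention and scaffold recall.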